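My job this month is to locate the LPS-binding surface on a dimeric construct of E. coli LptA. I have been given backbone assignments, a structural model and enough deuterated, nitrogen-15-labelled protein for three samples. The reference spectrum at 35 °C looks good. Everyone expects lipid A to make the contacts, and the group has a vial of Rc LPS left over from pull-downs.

I should start with smooth LPS, even if only lipid A touches the protein. The Rc material is smaller and more uniform, but rough LPS disperses so poorly that a real binder can look inactive, even in detergent. Peaks respond to accessible ligand, however much I weigh out. The long O-antigen improves dispersal, although aggregates will remain.

First, I need material with lipid A, core and O-antigen that is free of protein, nucleic acid and capsular polysaccharide. Both partners will go into detergent-free 50 mM phosphate, pH 8, with 150 mM NaCl, and I will record a fresh TROSY reference.

Next, I will add 0.1 mg/mL, working by mass because chain lengths vary. Before each further addition, I will divide every peak's intensity by its reference value. If the ratios hold, I will continue to about 0.8 mg/mL, or towards 2 mg/mL if movement is weak. Some proteins lose a whole domain's signals at 0.2–0.5 mg/mL, probably by attaching to slowly tumbling micelles. That would identify only the domain, and backing off might not reveal shifts.

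Then I will calculate √(ΔδH² + (0.14ΔδN)²) for each amide and flag values above twice the standard deviation of the shifts. The threshold could be just 0.02 ppm. Vanished peaks get their own list. I expect no saturation and will not fit a Kd to total LPS.

Finally, I will look for a cluster on the complete dimer, since the site could span subunits. If I can obtain carbon-13-labelled LPS, I will add unlabelled protein to it. A new upfield acyl methyl signal with unchanged O-antigen signals would support lipid A binding.

This approach rests on one transport system and one laboratory-purified serotype, so my first sample will test our batch. At best I will have a region, with the precise pose still unknown.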